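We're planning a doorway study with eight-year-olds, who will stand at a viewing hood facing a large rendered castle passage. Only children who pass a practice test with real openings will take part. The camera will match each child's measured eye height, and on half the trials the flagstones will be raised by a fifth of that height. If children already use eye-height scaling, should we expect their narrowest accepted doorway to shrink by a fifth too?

The usual objection is that children may misunderstand the question, which your practice test covers. My concern is the step from where the eyes are to where they seem to be. A prediction made in physical units holds only if the observer's internal reference agrees with the physical one, and keeps agreeing when the scene changes.

In adults viewing displays, it often doesn't. Their apparent eye level can be well off the vanishing point, and can creep up with the floor, offsetting something like a quarter to a half of the rise. We have no established explanation, and whether children do the same needs checking. Still, I would suspect a reduction noticeably smaller than a fifth, and hence a higher geometric ratio on the raised flagstones. The danger is that you would describe as immature a pattern that adults also produce.

Let each child show you their eye level in each passage. After the doorway game, leave them at the hood and have them slide a thin horizontal line until it looks level with their eyes. Six settings per scene, three from above and three from below, is a reasonable minimum. Include a blank screen, in case a child simply favours high or low placements.

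Take the on-screen height of the average line above that condition's doorway base, multiply by the simulated doorway distance, and divide by the distance from the child's eyes to the screen. If children scale to this subjective height, their thresholds should fall by the same percentage as it does. The evidence for that is thin even in adults, so give readers the ratios computed both ways.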